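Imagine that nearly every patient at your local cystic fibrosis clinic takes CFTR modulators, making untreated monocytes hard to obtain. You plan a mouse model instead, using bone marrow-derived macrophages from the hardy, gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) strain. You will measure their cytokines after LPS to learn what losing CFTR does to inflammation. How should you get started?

Most people would genotype and compare with wild type, missing that these macrophages express the supposedly intestinal human CFTR transgene. With CFTR in both groups, normal cytokines cannot show it is unnecessary.

Check the macrophages by RT-PCR with primers recognizing both species, using DNase-treated RNA and a control without reverse transcriptase, and sequence the product. For your model, first try Cftr-null, F508del or G551D donors lacking the transgene. Hyperinflammation isn't guaranteed, but that confound is gone. Complete knockouts often die young, so order a small cohort.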